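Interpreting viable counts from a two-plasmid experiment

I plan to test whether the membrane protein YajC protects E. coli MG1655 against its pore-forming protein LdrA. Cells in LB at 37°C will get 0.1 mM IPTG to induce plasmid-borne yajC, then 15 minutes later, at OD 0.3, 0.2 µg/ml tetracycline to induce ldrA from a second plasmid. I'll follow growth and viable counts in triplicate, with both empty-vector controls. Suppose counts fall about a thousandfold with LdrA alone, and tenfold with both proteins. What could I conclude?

The obvious reading is that extra YajC protects against LdrA. Survival rises from about 0.1% to about 10%, a hundredfold improvement and far more than the usual scatter among triplicate viable counts. The empty-vector controls account for carrying the plasmids and for exposure to the two inducers.

What could undo this is a failure of induction. If making an extra membrane protein kept tetracycline out, or broadly shut down protein synthesis, cells might survive simply because ldrA was never properly switched on.

Neither is likely under these conditions. Tetracycline crosses the outer membrane through porins and the inner membrane by diffusion, so there is no dedicated importer for YajC to displace. It also binds TetR very tightly, and little needs to enter. YajC is a small, native protein with a single membrane span, and it has only a 15-minute head start at moderate IPTG, which is less than one doubling. That gives it little opportunity to remodel the envelope or exhaust the cell's synthetic capacity. A burden that severe would also appear as poor growth of the YajC-only control, which you are already following. The remaining 90% loss of viability fits with LdrA still being induced in the cells carrying both genes.

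The straightforward reading therefore holds. With the controls growing normally, you could conclude that YajC overexpression gives substantial but incomplete protection against LdrA-mediated killing. Report the log reduction for each strain against its matched control, with the sampling time and the variation among replicates. The counts leave open how protection works, whether by blocking pores, limiting LdrA accumulation in the membrane or helping cells tolerate damage, but they do support about a hundredfold gain in survival from raising YajC.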